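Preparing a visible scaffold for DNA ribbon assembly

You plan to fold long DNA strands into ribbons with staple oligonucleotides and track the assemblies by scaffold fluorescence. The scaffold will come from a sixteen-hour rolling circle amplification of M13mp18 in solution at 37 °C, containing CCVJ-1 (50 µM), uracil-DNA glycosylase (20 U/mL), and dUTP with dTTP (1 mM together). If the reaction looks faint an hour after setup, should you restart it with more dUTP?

Diagnosis: Faintness at one hour does not justify a restart. Raising dUTP brightens approximately the first 100 minutes of this reaction, but for an incubation as long as yours, fractions below 2% yield more fluorescence.

Possible cause: Abundant dUTP may supply sites quickly while sparse dUTP spaces them better, though dimming between close neighbors cannot alone account for so low an optimum. Excess abasic sites might also go untrapped and make the strand easier to break. Above 5% dUTP, a fully consumed pool would produce more sites than your dye could capture.

Check: Include a reaction lacking dUTP, and compare it with the scaffold preparation at sixteen hours. A clearly higher signal in the preparation confirms labeling. Examine an aliquot on a gel before adding staples, because brightness alone does not establish strand length.

Action: Set dUTP to 10 µM and dTTP to 990 µM from the outset. Tolerate the weak first hour and harvest the scaffold at sixteen hours as scheduled.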